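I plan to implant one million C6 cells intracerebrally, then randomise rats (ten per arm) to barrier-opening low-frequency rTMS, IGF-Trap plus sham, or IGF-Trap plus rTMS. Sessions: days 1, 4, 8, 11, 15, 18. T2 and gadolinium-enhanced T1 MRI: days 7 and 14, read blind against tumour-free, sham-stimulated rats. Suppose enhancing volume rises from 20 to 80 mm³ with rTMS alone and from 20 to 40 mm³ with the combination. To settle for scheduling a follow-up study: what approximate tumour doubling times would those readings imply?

Enhancing volume measures where gadolinium leaks, so converting it to growth assumes that the leaky region tracks the tumour. Because your stimulation deliberately opens the barrier, lingering leakage or oedema from repeated sessions could inflate it. However, both scans fall three days after the preceding session, whereas rTMS-induced opening should resolve within minutes to hours, and lasting injury is unlikely with ordinary low-frequency stimulation. Both arms also receive the same schedule. To make a true fourfold rise look twofold, a fixed artefact would have to account for about 13 of the initial 20 mm³, which is implausibly large.

IGF-Trap might also reduce vascular permeability, making tumours look smaller than they are. But C6 tumours generally enhance strongly, and a modest permeability change would affect brightness more than outlined volume. Erasing the difference would require half the tumour to become invisible by day 14, which should produce an obvious mismatch with the mass on your T2 images.

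The readings therefore imply doubling times of about 3.5 days with rTMS alone, from two doublings in seven days, and about 7 days with the combination, from one. Those are reasonable scheduling figures for days 7 to 14, although growth may slow as tumours enlarge. Time the follow-up scans and welfare checks around the faster arm, which could reach roughly 160 mm³ by day 17 or 18.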